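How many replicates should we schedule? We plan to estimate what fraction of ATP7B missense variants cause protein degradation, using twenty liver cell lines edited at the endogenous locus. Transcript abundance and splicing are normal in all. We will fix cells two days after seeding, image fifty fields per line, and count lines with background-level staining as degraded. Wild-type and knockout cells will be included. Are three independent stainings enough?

Best answer: Before choosing a number, look at your definition of a zero. If a positive score takes both the thing you want and some additional behaviour, zeros have two meanings, and repetition won't separate them. Spinally injured rats score zero on a rotating rod when they can't hold on, but also when they won't try. Pooling those outcomes understates their ability.

Your additional behaviour may be gathering in one compartment. The related copper pump ATP7A is visible at endogenous levels in fibroblasts mainly because it collects in the trans-Golgi network, and dispersed variants can look absent despite normal abundance. ATP7B also resides there and moves with copper. I can only suspect the same problem in your cells, but it would give you a reproducibly exaggerated degradation rate.

Three stainings are a reasonable start, provided you schedule a lysate from each culture too. For a blank line with normal transcript, consider failed Golgi localisation first, and run a Western blot beside wild-type and knockout samples. Classify normal bands as present but not concentrated. Count only lines with reproducibly reduced bands as candidates for degradation, and calculate your fraction from those.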